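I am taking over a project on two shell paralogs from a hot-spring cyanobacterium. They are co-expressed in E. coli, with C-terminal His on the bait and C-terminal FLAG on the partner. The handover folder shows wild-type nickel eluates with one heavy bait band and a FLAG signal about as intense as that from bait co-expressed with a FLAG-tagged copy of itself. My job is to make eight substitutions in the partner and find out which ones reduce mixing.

Is this plasmid a good enough parent? Tag placement causes trouble when it damages the bait or leaves the wild-type partner signal too weak for comparisons. That happens with Synechocystis CcmK3 and CcmK4, where C-terminally tagged CcmK4 appears to be proteolysed and same-end tags give weaker bands. The remedy there is N-terminal His on CcmK4 with C-terminal FLAG on CcmK3. With no data on my pair, I would compare all four arrangements.

But the folder already answers the question. The bait is abundant and runs as one band, and the partner signal matches the self-pairing control. Those are the properties I would be screening for, and opposite-end tagging is not a universal requirement. I will keep both tags where they are.

1. I will introduce each substitution into the existing plasmid and verify it by sequencing.
2. I will grow the mutants alongside wild type and the self-pairing control, using the induction conditions recorded in the folder. A culture expressing only the FLAG-tagged partner will reveal background binding to the resin.
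3. I will lyse equal amounts of cells and save total and soluble samples, so that I can recognise poor expression or aggregation.
4. I will capture the bait using identical resin volumes, washes and elutions.
5. I will examine the stained eluates first. An aggregation-prone mutant can reduce bait recovery, and a lane without bait cannot be scored as a failure to mix.
6. I will blot inputs and eluates for FLAG at an unsaturated exposure, comparing partner signal per amount of recovered bait with wild type on the same membrane.
7. I will repeat the comparison with independent cultures.

A mutant that stays soluble but repeatedly co-purifies less with normally recovered bait has reduced association. I will limit that conclusion to E. coli, because co-purification does not show incorporation into native shells.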